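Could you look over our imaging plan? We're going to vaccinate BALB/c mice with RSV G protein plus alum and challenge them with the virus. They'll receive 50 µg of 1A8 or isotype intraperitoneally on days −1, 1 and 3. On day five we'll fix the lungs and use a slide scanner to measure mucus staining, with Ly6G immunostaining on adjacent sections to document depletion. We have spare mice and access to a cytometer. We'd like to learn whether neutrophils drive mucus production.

Most people would start by showing that the Ly6G signal has disappeared and then assign any mucus change to neutrophils. However, this regimen also lowers lung eosinophils in your model. Roughly two thirds of them stain for Ly6G, and injected antibody can mask the epitope, so a blank section cannot tell you which cells were lost.

Keep one lobe unfixed and obtain absolute counts of both populations without using Ly6G. Gate eosinophils as CD11b-positive, Siglec-F-positive, CD11c-low cells with high side scatter, and confirm identities on cytospins.

Use the spare mice for anti-CCR3 (6S2-19-4) and its rat IgG2b control, giving 100 µg intraperitoneally in 200 µL PBS on days −1 and 2. Verify that it spares neutrophils and at least matches the eosinophil loss with 1A8, calculated as 100 × (1 − treated count / isotype count).

If both antibodies reduce mucus, the neutrophil role remains open, and the first thing to try is 1A8 against isotype in eosinophil-deficient mice. If only 1A8 reduces it, conclude that your images support a neutrophil contribution.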